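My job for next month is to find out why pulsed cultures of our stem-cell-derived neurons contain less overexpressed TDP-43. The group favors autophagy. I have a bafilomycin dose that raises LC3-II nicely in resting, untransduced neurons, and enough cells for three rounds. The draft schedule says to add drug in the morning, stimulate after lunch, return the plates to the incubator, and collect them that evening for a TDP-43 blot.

What would I conclude if TDP-43 dropped despite the drug? Nothing yet, because electrical pulses can nearly wipe out the signs of a bafilomycin block. Support for that comes from one laboratory, but I can look for it in our neurons.

Two changes matter most. I must measure the block in pulsed wells, and I must move collection to the minute pulsing ends. By evening, LC3-II could have piled up again and look reassuring.

I'll cross drug or vehicle with pulses or sham, leaving the drug on throughout. These must be TDP-43 neurons, since overexpression can alter the response. Spare wells can carry empty vector. Loading-normalized LC3-II will be my readout, with p62 as a less sensitive backup.

Provided bafilomycin raises LC3-II over vehicle in shams, I'll express its rise over vehicle in pulsed wells as a fraction of that. If essentially all remains, I can read TDP-43 normally. If clearly less remains across rounds, autophagy stays a candidate. I'd then check survival and lysosomal pH, and try ATG7 depletion, also verified during pulsing.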